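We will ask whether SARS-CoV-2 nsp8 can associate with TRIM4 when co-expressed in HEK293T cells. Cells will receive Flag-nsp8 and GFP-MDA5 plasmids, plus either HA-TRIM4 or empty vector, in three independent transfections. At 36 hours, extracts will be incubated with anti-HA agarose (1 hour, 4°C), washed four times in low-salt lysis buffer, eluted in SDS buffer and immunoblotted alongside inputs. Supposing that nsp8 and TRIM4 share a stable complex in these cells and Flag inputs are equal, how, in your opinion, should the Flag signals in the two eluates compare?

The expected result is a clear Flag-nsp8 band in the HA-TRIM4 eluate and little or none in the empty-vector eluate. The beads capture TRIM4 through its HA tag, and a stable partner should remain attached through four low-salt washes. Without HA-TRIM4, only background sticking can retain nsp8, and equal Flag inputs rule out a difference in expression as the explanation.

One might worry that tagged, overexpressed proteins can form associations that would not occur at natural levels. That would matter if the claim concerned endogenous TRIM4 during infection. Here, however, the question is whether the proteins can associate when co-expressed, so plasmid expression is the very condition being tested. Both samples also contain Flag-nsp8 and GFP-MDA5, so any tendency of abundant nsp8 to stick to the beads will show in the control.

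The prediction therefore holds. Flag signal should be substantially stronger in the HA-TRIM4 eluate in all three transfections, supporting the conclusion that nsp8 and TRIM4 associate, directly or through a shared partner, in these cells.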